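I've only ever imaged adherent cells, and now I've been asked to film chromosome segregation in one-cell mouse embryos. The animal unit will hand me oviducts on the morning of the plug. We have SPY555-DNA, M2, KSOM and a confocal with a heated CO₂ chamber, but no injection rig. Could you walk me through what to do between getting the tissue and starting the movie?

The dye needs no injection. Equilibrate KSOM overnight at 37 °C in 5% CO₂, and practice pipetting embryos beforehand, as they never attach.

Tear the swollen ampulla in warm M2, then remove the cumulus with about 0.3 mg/mL hyaluronidase for one to three minutes. Wash three times in M2 and keep zygotes with two pronuclei.

Removing the zona pellucida, the embryo's coat, can strengthen labeling. Dip in acid Tyrode's just until it dissolves, then wash immediately through several KSOM drops, gently, as they become sticky and fragile. The gain is uncertain, so compare a few intact siblings.

Stain at 1:1,000 in KSOM without oil for about 90 minutes in a humidified incubator. Transfer to dye at 1:1,500 in a glass-bottom dish under embryo-tested oil, using generous drops because oil can absorb dye, and let it settle in the prewarmed chamber.

Mitosis usually comes that evening or night, roughly 28 to 32 hours after hCG if superovulated. Use minimal 561 nm light, set on zona-free embryos, and 2 to 3 µm steps every five minutes. Keep stained, unimaged controls to reveal light damage.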